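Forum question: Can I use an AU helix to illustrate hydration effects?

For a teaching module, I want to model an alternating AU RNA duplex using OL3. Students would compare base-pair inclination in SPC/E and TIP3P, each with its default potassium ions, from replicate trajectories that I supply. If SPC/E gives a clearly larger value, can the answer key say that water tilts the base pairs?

Best answer: Not from those runs alone, because the potassium parameters change too. Expect generally higher inclination with the SPC/E setup. In alternating CG duplexes much of that gap comes from ions, but don't assume they dominate in AU.

Supply two more sets of trajectories, giving each water the other's ions, with box size and ion numbers fixed across all four. If inclination moves with the ion set, the key should credit ions. If it stays with the solvent, credit water. If it is intermediate, or the swaps disagree beyond noise, credit both.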